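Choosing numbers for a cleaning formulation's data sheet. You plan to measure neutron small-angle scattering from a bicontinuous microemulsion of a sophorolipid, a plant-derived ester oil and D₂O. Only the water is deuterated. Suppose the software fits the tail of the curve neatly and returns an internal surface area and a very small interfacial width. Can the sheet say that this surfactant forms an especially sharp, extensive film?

Leave that claim out. In di-rhamnolipid microemulsions with isopropyl myristate and alkanediols, good Porod fits give roughness t at half the usual ethoxylate values or less, and an area per volume, S/V, that is high for the domain size. How far this extends to other sugar surfactants is not established, but yours also has a bulky hydrogenous sugar headgroup, so take the same precautions.

Fit the peak with the Teubner–Strey model for the period d and correlation length ξ, correcting for multiple scattering if the sample scatters strongly. Compare the Porod S/V with 14φ(1−φ)/d, where φ is the oil fraction of oil plus water. An excess beyond fit and background uncertainty shows that your sample shares the discrepancy. Mark t and S/V as apparent, and omit them if a shoulder covers the high-q region.

Is this sure to fix the problem? You can rely on it to guard against overinterpretation, but it is a first response and will not recover the true area or roughness. Build the data sheet around d and ξ.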